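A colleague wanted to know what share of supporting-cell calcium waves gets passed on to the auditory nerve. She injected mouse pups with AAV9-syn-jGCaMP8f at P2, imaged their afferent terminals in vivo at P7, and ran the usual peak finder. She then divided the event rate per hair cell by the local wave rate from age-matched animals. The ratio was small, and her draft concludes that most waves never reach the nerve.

The numerator cannot support this conclusion. Terminals labelled this way probably contain too little sensor for small responses to clear the noise, so successful transmission can look like failure. The ratio could be about ten times too low.

She should remeasure terminal rates in an uninjected transgenic line such as Snap25-GCaMP6s, despite its older indicator, and recalculate with matching ages and peak criteria. Her existing rate is only a floor. Because weak expression is still a proposed explanation, she should also examine whether her brighter terminals report more events.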